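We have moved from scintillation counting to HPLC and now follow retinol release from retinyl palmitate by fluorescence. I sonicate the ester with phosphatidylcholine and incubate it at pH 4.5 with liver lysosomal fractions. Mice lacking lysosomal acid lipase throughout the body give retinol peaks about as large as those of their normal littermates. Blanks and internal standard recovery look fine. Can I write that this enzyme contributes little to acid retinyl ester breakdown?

**Best answer:** Not yet. Whatever the detector, lysosomal acid lipase needs negatively charged phospholipids for full activity. Phosphatidylcholine (PC) has no net charge, so it favours other liver acid lipases, and knockouts can look normal.

Remake your emulsion with 45 µM PC/phosphatidylinositol (3:1 molar), optionally adding 17 µM bis(monoacylglycero)phosphate. Run the same fractions on both emulsions, with vehicle or 20 µM Lalistat 2. The rate that this inhibitor removes estimates your enzyme's contribution. The charged lipids should widen the genotype gap, although evidence on how much is thin. Save PC alone for studying the other lipases.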